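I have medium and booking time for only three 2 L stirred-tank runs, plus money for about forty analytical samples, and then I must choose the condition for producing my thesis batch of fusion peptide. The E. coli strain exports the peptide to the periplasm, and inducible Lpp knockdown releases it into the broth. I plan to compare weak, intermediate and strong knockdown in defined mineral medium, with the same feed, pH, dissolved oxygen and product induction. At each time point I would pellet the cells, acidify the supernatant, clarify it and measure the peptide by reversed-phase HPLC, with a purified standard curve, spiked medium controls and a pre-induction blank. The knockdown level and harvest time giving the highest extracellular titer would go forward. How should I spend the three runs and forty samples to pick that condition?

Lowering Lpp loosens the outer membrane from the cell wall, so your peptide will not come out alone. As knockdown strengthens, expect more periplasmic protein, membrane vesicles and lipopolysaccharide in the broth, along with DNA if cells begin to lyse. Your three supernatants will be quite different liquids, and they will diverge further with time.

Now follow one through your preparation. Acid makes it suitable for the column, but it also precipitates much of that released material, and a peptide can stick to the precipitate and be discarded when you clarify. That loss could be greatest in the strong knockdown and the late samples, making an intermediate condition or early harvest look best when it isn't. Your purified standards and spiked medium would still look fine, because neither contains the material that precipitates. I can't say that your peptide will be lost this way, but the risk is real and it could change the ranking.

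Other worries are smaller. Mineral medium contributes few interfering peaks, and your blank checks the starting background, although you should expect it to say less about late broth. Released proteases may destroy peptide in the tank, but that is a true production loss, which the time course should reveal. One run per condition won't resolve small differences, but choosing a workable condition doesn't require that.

Would spiking real supernatant expose the preparation loss? Only if added peptide behaves like the peptide the cells made. Vesicles bud from the outer membrane with periplasm inside, and the periplasm is where your product collects. Enclosed peptide could leave with the precipitate while a free spike is recovered perfectly, so even standard addition could badly underestimate the strong knockdown.

You need a measurement that opens vesicles and discards nothing. After pelleting the cells, keep the supernatant unacidified and unfiltered, heat it in SDS sample buffer, and measure the intact peptide band on a Tricine gel, with purified standards on every gel.

Use one run per knockdown level. Allow ten analyses for standards and 21 for gel samples, covering a pre-induction blank and six later times per run. The remaining nine go to acid treatment and HPLC of the same early, middle and late supernatants. Accept HPLC only for conditions where the two methods match. Take forward the level and time with the highest gel titer, favoring weaker knockdown in a near tie.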